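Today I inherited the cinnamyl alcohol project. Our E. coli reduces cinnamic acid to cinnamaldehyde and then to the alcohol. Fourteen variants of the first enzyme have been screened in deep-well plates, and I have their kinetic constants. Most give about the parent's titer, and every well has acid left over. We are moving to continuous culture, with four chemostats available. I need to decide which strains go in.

My instinct is to clear that acid with the quickest enzymes. But they make cinnamaldehyde, which attacks proteins. Under continuous feeding it could form faster than it is removed, injuring cells or being oxidized back to acid. Leftover acid could then mean too much activity, and the plates may never reach the flux that would reveal it.

So the plates only get to eliminate strains with poor growth or titers clearly below the parent's replicate range. For the others, I'll calculate v = kcat × S/(Km + S) relative to the parent at several plausible concentrations, checking kcat/Km because I don't know the internal S.

The vessel I must protect is the one for the slowest survivor, even if it is tenfold less efficient and leaves more acid. The others go to the parent, the best plate producer, and a variant in the widest remaining activity gap.

I'll track alcohol, acid, biomass and, if possible, aldehyde. Evidence for slow variants winning is thin, so any winner gets repeated. Turning down the parent's expression would test overload independently.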